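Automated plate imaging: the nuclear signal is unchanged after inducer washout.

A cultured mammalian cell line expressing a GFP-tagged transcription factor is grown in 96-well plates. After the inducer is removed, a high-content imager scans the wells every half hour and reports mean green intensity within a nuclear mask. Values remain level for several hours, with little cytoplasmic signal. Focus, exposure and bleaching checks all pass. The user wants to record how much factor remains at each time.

Possible cause: The instrument counts fluorescent GFP whether or not the factor is still attached. GFP resists proteolysis, so it can outlast its partner and inflate the apparent amount. Scanning more wells will not remove this bias. Nuclear retention of freed GFP is suspected in the fungus Trichoderma reesei, whereas free GFP normally diffuses through mammalian nuclear pores. A dark cytoplasm is thus more reassuring here, but each fusion still needs a direct test.

Procedure:

1. Confirm that the fusion restores function in knockout cells, comparing tags at both ends.
2. Prepare enough matched wells to harvest at every time point. Scan them and freeze the cells immediately. Extract on ice with protease inhibitors.
3. Run an anti-GFP Western blot with equal loads of roughly 20 µg. This is the essential step. Do not trim away anything between the full-length fusion and free GFP at about 27 kDa.
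4. Run untagged cells, a much lighter load of GFP-only cells, and a stable fusion extracted in parallel. These reveal nonspecific bands, the position of free GFP, and general handling damage. Also scan the GFP-only cells to see how the tag distributes by itself.
5. Quantify below saturation. Record the full-length signal corrected for loading, then divide the raw full-length signal by the total of all GFP-specific bands in its lane to obtain the intact fraction.
6. Accept the imager's values as a proxy if this fraction stays high. If it decreases, use the full-length band, and blot nuclear fractions when nuclear amounts are required.

Further checks: Measure target-gene transcripts. Block translation with cycloheximide, starting near 50 µM, and look for the band declining ahead of fluorescence. Shortly after induction, expect possible underestimation, since GFP matures over roughly 30 minutes.

Reporting: If no blot is available, record sustained nuclear GFP fluorescence and state that intact factor was not measured and may have declined.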